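Someone preparing tissue for RNA sequencing would naturally assume that dissociating it on ice preserves its gene expression. Yet chilled cells still respond, transcribing heat shock genes and a set peculiar to cold. Those transcripts can then pass for part of the tissue's normal life.

Electrophysiologists face something similar. Sealing a pipette onto a cultured neuron sends a calcium wave through some of its neighbours, leaving them unusually excitable for minutes. In both fields, gaining access to cells changes the property being measured.

Consider, then, this kind of cytometry booking.

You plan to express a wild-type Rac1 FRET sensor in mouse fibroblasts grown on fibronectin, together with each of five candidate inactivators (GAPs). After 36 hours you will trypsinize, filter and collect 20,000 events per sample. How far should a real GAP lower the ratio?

Here, access means detachment, and the sensor reports a switch that can respond before the tube reaches us. Analogy cannot give the direction, but trypsinizing HEK293T cells drops an overexpressed sensor for TC10, another small GTPase, from near maximum to baseline. If Rac1 behaves likewise in your fibroblasts, even a strong GAP will lower the ratio hardly at all.

We recommend first imaging attached and trypsinized cells on our widefield microscope. Include active and inactive mutant sensors and a known GAP in both. Keep the cytometer booking if suspended cells stay well above the inactive mutant and the known GAP works. If only attached cells pass, measure GAPs there, and bring us suspensions when you screen activators (GEFs).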